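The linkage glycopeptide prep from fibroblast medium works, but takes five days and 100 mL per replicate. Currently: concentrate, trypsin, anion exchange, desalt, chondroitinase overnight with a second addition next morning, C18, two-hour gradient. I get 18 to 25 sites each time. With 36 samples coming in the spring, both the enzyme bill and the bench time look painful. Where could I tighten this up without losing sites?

I'd start with the chondroitinase step, since dropping the second addition saves both enzyme and time. It may be compensating for nucleic acids, which co-purify on anion exchange and can inhibit the enzyme. To remove them, give the desalted sample two hours with benzonase at 37 °C in 50 mM Tris, pH 8, with 2 mM MgCl2 and 1 mM CaCl2, then heat-inactivate and wash on a spin filter. Try a single chondroitinase dose for 3 to 4 hours at 37 °C in 50 mM Tris with 50 to 60 mM sodium acetate, pH 8. Keep the enzyme in single-use aliquots so that activity stays consistent across the study.

Test this on one pool of medium, split after desalting. In duplicate, compare your current digest, one dose for four hours, one dose overnight and a quarter dose overnight. The last is the one to pick if cost matters most, as overnight incubation takes no bench time. Run it with and without benzonase to see whether your medium needs the extra step. Judge by hexasaccharide glycopeptide intensities, especially at your weakest sites, because counts that already range from 18 to 25 will hide modest losses. Also search for octasaccharide and longer remnants (379.1115 Da per extra disaccharide, 459.0683 if sulfated), which can dominate an inhibited digest even overnight.

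Next, reduce the input. Inject a half and a quarter of an existing prep to see how much signal you have to spare. If the weak sites survive, confirm with a real 50 mL prep, scaling down resin and enzymes and injecting a larger share. If they fade, keep 100 mL, as this is the cut most likely to cost sites.

For bench time, use anion exchange spin columns and C18 tips or plates, and run three batches of 12 with groups balanced and a pooled control in each. You could also replace the desalt with buffer exchange on a 3 or 10 kDa filter and digest in the same device, though check recovery first. Concentration and trypsin on day one, enrichment, any benzonase and chondroitinase on day two, and C18 on day three is realistic.

Keep the anion exchange, which gives you your depth, and the two-hour gradient, since 36 runs need only about four unattended days. Freeze clarified medium at minus 80 °C as it arrives, and buy one enzyme lot once the pilot has fixed the dose.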